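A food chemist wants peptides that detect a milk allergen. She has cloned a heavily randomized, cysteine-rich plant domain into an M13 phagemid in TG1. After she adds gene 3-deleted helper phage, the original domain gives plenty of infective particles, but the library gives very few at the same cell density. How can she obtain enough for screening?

Titer equals producer density times average infective output per cell. If cells act independently and a fraction f produce nothing, library titer is (1 − f) times parent titer, so disabling half merely halves it. However, TG1 has F pili, through which harmful phagemids might reach healthy producers, lowering their output too and costing several logs. This mechanism is unproven, but mixing parent and library cultures tests independence.

Closing that route requires F-negative producers, which helper cannot infect. Therefore, electroporate purified library plasmid into DH5alpha already carrying helper DNA. Reserve TG1 for cloning, recovery and titering.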